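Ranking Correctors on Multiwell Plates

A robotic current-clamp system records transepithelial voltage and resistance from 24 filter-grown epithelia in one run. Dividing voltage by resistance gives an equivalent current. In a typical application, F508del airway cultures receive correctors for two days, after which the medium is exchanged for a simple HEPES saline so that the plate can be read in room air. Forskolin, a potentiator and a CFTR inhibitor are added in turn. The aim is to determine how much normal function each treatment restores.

The most consequential choice is the saline, which should supply both phosphate and apical sodium. Many HEPES recipes leave phosphate out. Expect lumacaftor-rescued current in such a bath to be only about a quarter to two-fifths of its value with phosphate, and expect rescue by elexacaftor/tezacaftor/ivacaftor to read low as well. Wild-type wells are not detectably affected, so the plate passes quality control while understating percent rescue. Earlier growth in phosphate-containing medium does not prevent this.

First, prepare the fluid for both sides with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, and deduct their 4.9 mM potassium from the KCl. Add calcium from a separate stock, bring the finished solution to pH 7.4 at 37°C, and discard it if cloudy.

Second, create any chloride gradient with sodium gluconate, and silence sodium channels with amiloride. Replacing apical sodium abolishes the benefit, probably because phosphate enters by sodium-coupled transport.

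Third, give treated, vehicle and wild-type wells identical solutions. Define I as the fall in equivalent current after CFTRinh-172, since the forskolin response misses the activity already present after triple therapy. Tabulate 100 × I(treated)/I(wild-type) together with the vehicle result.

Fourth, reserve matched wells without phosphate, keeping potassium, chloride and pH unchanged. The ratio of current with phosphate to current without should be above one for corrected wells and about one for wild-type. A faster test is to add pH-matched phosphate apically, read for ten minutes, and verify that the extra current is inhibitor-sensitive, as phosphate uptake can itself generate current.

These checks are needed because the evidence is narrow, covering one concentration above that of plasma and no other mutations. The effect should not be assumed for low-temperature rescue. Mark older phosphate-free plates as probable underestimates, and repeat them instead of rescaling them.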